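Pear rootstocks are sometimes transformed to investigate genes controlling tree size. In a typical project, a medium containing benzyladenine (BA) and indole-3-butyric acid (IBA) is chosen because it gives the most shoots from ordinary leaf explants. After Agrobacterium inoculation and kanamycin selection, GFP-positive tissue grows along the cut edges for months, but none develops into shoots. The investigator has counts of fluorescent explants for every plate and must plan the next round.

The usual response is to adjust the existing hormone doses, which assumes that the auxin preferred by untreated leaves also suits infected cells under selection. It may not, and closely related auxins are not interchangeable.

Retain the basal salts and explant type, but compare IBA with indole-3-acetic acid (IAA) directly on inoculated, selected leaves. Test each from 0.1 to 0.5 mg/L in increments of 0.1, since the effective range can be narrow. Combine these with 1.5, 2.0, 2.5 and 3.0 mg/L BA, and include the original recipe. Maintain each pairing from preculture through shoot formation, renewing plates fortnightly. Verify that kanamycin suppresses uninoculated leaves.

For an anticipated success rate p, allow about 3/p explants per pairing, or 150 at 2%, distributed over at least four plates and multiple infections. Choose the medium giving the most independent GFP-positive shoots per inoculated explant.

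These ranges derive from limited experience in grapevine. Pear may favor another auxin or dose, so repeat the leading treatments before adopting one.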